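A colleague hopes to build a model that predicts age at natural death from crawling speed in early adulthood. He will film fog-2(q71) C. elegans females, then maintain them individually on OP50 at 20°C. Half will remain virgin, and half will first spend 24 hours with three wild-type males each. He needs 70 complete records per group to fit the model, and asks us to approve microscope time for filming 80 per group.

**Review**

The booking is too short, because a film becomes a complete record only when that worm dies of old age. He should expect more than half of the virgins to suffer vulval rupture and roughly half of the mated females to succumb to internal hatching. At 40–45% retention, 80 films would give just 32–36 records.

He cannot know beforehand which worms will last, so he must film them all. Dividing 70 by that retention calls for 156–175 films per group, with additional pairings to cover those that fail.

Because other labs' rates may not match his, he should first track about 30 virgins and 30 mated females together through to death. Each group's booking can then be adjusted, with room for sampling error.

The model will apply only to females that escape both early fates. He should date and classify all losses under rules set in advance, and refit with rupture and hatching included as deaths.

We recommend holding microscope time for 175 films per group, to be finalised after the pilot.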